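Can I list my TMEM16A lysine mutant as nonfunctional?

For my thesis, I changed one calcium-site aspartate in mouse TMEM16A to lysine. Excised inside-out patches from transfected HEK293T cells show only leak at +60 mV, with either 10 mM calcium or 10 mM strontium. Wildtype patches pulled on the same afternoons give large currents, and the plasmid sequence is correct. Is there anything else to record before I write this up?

Try millimolar cadmium before you give it that label. Your two negative tests share a weakness: calcium and strontium are both hard, oxygen-preferring ions, and reversing a charge in their site can leave a working channel unresponsive to 10 mM of either.

Cadmium looks unpromising on wildtype, where its EC50 is around 1 mM, versus roughly 1 µM for calcium and 8 µM for strontium. But that ranking need not survive mutation. You want the ion that loses the least potency, and cadmium generally loses little in single mutants of this site, even without an engineered cysteine. The reason is unsettled. It may cope because it needs fewer ligands, or it may bind elsewhere.

1. Dissolve CdCl₂ to 10 mM in 140 mM NaCl with 10 mM HEPES, pH 7.2. Don't use your EGTA buffer or any other chelator, as it will bind the cadmium.
2. At +60 mV, run a pilot from 10 µM to 10 mM on both wildtype and your lysine mutant. Expect almost nothing at 100 µM, and keep going.
3. Fit the currents with I = Imax/[1 + (EC50/c)^h], using c for concentration and h for the Hill coefficient. A curve that is still climbing gives only a lower bound on EC50.
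4. For the thesis recordings, give each patch its calcium series first and 10 mM cadmium at the end.
5. Check that washing removes the current and that patches from untransfected cells lack it.

If cadmium works, write that the mutant reaches the membrane and can open, with impaired calcium activation. Don't take that as evidence of an intact calcium site, or treat the amplitude as full activation, since 10 mM may not saturate. If cadmium also fails, write "no current detected." You still couldn't distinguish absent channels from ones that cannot open or have run down.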